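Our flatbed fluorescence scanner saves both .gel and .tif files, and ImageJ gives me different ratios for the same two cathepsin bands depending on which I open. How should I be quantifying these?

Use the .gel file, but linearize it first. Assuming this is a Typhoon or similar scanner, .gel files store the square root of the signal, and ImageJ normally opens them without undoing that. Differences get compressed, so a true fourfold ratio looks closer to twofold.

Open the file with File > Open and run the Linearize GelData plugin, or convert it to 32-bit and use Process > Math > Square. The manual route omits a scale factor, which cancels in ratios within a scan. Do this before subtracting background, and only once, since ImageQuant and Bio-Formats can decode the file for you.

The .tif may already be linear, depending on the scanner and export settings. To check, measure identical boxes on both files. If the ratios agree after linearizing the .gel, you can use either. If they don't, the .tif is probably a contrast-adjusted or 8-bit export, so keep it for display. Should neither look trustworthy, scan a twofold dilution series of labeled sample and use the version whose signal halves at each step.

To quantify, draw equal-sized boxes around the bands and record the raw integrated density, then subtract the value for the same box placed on a clear stretch of that lane. If the two cathepsins run close together, plot the lane profile and split the peaks at the valley, using the same baseline rule throughout. Check the original image for saturated pixels too, because no conversion recovers those, and rescan at a lower PMT voltage if you find any.

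A ratio of two bands in one lane needs no loading correction. Between lanes, normalize to a total protein stain, and between gels, include a common reference sample. Any numbers you took from unconverted .gel files should be remeasured from the images, as squaring the finished ratios won't handle the background correctly.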